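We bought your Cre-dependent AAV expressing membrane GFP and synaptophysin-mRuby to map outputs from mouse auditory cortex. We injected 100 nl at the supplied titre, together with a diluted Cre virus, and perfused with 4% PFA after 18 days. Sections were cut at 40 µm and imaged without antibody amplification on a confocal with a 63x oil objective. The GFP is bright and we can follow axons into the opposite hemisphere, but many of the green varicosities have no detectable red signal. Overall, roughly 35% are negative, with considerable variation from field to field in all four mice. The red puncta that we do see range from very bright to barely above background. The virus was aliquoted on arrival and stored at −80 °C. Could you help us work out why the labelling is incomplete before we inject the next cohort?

The likeliest cause is that native mRuby is below detection in smaller boutons. Puncta fading into background fit this, and 18 days is early for tagged synaptophysin to accumulate in distant terminals. Bright GFP argues against problems with storage or Cre dilution.

On spare sections, try an antibody validated against your mRuby variant, with a far-red secondary. Many DsRed and mCherry antibodies recognise mRuby poorly. Stain for Bassoon or VGLUT1 in a separate channel or adjacent sections, and collect z-stacks at about 0.3 µm steps near the surface, where antibodies penetrate well.

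- If amplification recovers most negatives, sensitivity is the problem. Amplify routinely and allow four weeks for expression, especially if contralateral axons are worst.
- If negatives also lack the endogenous marker, they are probably nonsynaptic swellings, which are expected along passing axons and could explain the field variation. Exclude them, and check perfusion quality if beading is extensive.
- If negatives increase with depth or previous illumination, suspect signal loss during imaging. Use an index-matched antifade mountant and capture red first.

I would keep the dose unchanged, since overexpression can spread red signal into the shafts, and run this staining before injecting. If many boutons with endogenous marker remain negative after amplification, please send us the lot number and example stacks, and count GFP varicosities containing that marker meanwhile.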